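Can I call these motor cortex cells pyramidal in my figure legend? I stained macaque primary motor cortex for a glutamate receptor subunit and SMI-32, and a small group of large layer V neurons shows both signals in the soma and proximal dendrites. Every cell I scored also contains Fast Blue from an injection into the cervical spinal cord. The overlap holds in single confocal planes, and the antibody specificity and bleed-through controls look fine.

Yes, call them pyramidal neurons that are immunoreactive for the subunit.

Doubt arises when SMI-32 and large size are the only grounds for naming a few receptor-positive cells. That antibody can also label large multipolar neurons that are probably interneurons, and these could account for a small double-labeled group. In that situation, you would hold off on the name until you had traced the dendrites and tested the receptor against a marker such as neurogranin.

Your cells, however, all carry a retrograde tracer from the spinal cord. Corticospinal neurons are layer V pyramidal cells, and cortical interneurons do not send axons there. Their identity is therefore already established independently of SMI-32, and you need no additional marker stain for this claim.

Go ahead with your ordinary colocalization analysis. Show the three channels separately and merged, state your criterion for positive staining, and report how many traced cells you examined and how many had receptor signal. A suitable legend is "Receptor subunit immunoreactivity in SMI-32-positive corticospinal pyramidal neurons." Keep the conclusion to the projection population you sampled.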